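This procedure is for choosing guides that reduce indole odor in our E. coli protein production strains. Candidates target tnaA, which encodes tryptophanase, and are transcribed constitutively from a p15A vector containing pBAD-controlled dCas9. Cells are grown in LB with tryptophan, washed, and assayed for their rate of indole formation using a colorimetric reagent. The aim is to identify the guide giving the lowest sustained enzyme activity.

1. Leave pBAD uninduced by default. The tnaA gene is catabolite-sensitive, and 0.2% arabinose can suppress such genes enough to make poor guides look excellent. Giving the control the same dose does not bring back the signal needed to rank them.
2. Begin with three guides against the non-template strand early in the gene. Likely strong guides best reveal whether promoter leak supplies enough dCas9. Leak can support about 100-fold knockdown of gusA, but that figure is not established for tnaA.
3. Grow a no-guide strain and a tnaA deletion alongside them, harvesting at similar densities. These define the assay's ceiling and floor.
4. Divide each blank-corrected rate by OD600, then calculate control activity over guide activity. If good guides approach the floor, screen the remainder without arabinose.
5. If all stay near the ceiling, test increasing arabinose doses, starting very low, on both guide and control strains. A dose is acceptable only if the ceiling stays put.
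6. Repeat the check in each production host and medium, because leak changes with both. Use a tighter promoter if repression must begin at a chosen time.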